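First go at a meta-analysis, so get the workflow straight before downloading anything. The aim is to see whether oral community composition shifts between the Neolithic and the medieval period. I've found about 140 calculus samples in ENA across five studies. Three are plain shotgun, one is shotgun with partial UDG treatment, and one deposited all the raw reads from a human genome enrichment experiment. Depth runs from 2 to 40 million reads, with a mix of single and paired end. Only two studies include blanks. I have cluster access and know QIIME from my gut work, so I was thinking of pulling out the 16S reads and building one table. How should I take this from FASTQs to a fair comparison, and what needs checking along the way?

I'd profile all the reads with a shotgun classifier and leave the human enrichment study out of the main comparison. Only a tiny fraction of reads are 16S, and short ancient fragments classify poorly. Whole-genome capture can also roughly halve the share of 16S reads assigned to OTUs, so if you do build a 16S table, set the rarefaction depth from assigned counts. Phylum proportions tend to hold up after capture, but species profiles and diversity would need checking against uncaptured versions of the same libraries. Use that study's pre-capture libraries if they exist, and otherwise keep it for a sensitivity analysis.

Before downloading, tabulate period against study, region and laboratory methods. If each period comes from different studies, no statistics can separate time from batch, so look for studies spanning both. AncientMetagenomeDir has curated metadata, and AMDirT produces download scripts and can help you find more samples.

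Run everything through nf-core/eager, trimming adapters and poly-G tails, merging pairs, keeping reads of at least 30 bp and removing human reads. Deduplicate and combine runs by individual. Profile with Kraken2 and Bracken against one database, built for a read length near yours, and cross-check with MetaPhlAn. MALT is a good alternative if you have plenty of memory.

Next, screen preservation with cuperdec or SourceTracker against calculus, plaque, soil and skin references, and drop samples with little oral signal. Check damage in a few abundant oral species, expecting it mainly at the terminal bases in the partial UDG study. Use decontam within the two studies that have blanks, then apply one contaminant list and abundance filter, say 0.01%, to everything. Inspect that list, because real oral taxa leak into blanks.

Your final table can go into QIIME 2. Ordinate Aitchison distances, colouring by study and read length before period, then run PERMANOVA with study and period as terms and check dispersion. Use ANCOM-BC2 for individual taxa. Finally, repeat with equal depth, with forward reads only trimmed to a common length, and leaving out each study in turn. I'd believe a shift that survives those checks and appears within at least one study.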